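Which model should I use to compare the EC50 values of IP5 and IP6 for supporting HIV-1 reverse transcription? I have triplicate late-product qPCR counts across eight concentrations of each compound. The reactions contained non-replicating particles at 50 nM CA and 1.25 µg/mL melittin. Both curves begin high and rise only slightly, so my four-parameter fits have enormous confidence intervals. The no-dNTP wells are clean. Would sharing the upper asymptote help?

Refitting won't recover the missing range. At 50 nM CA, melittin under roughly 2.5 µg/mL can support late synthesis without added IP6, possibly because surviving membrane stabilizes cores. That leaves either compound little to rescue.

This boundary is poorly established, so locate yours. Try 1, 2.5, 5, 10 and 20 µg/mL melittin, both unsupplemented and with 40 µM IP6. Pick a dose where fold stimulation of late DNA reaches a high plateau and supplemented counts remain strong, with 10 as your initial candidate. Repeat both curves there, then fit the EC50 values.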